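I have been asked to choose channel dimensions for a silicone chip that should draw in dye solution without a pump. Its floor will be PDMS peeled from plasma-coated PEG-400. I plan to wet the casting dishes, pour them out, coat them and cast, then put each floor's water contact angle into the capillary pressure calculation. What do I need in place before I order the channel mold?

My dimensions depend on getting a complete skin onto that floor. A quick pour that leaves over roughly 50 μm of PEG gives an incomplete one, so I would be designing around bare silicone's angle of about 115°.

I will therefore drain each dish under vacuum for an hour, and longer if weighing shows more than 3.4 mg of PEG per square centimeter, about 30 μm. Next come argon, roughly 200 nm of ethylene plasma polymer, and argon again. I expect about 20° or less, and will size the channels from fresh floors made this way.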